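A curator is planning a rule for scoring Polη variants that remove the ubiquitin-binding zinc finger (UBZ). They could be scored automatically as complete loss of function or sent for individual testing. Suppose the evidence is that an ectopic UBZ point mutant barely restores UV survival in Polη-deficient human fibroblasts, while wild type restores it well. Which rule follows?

Write the point mutant's survival deficit as U + P, where U comes from lost UBZ function and P from any other effects. One measurement cannot isolate U. A nuclear-targeted truncation gives U + T, with its own unknown T. In these cells, point mutants can reach chromatin poorly and rescue much worse than that truncation. Subtracting gives only P − T, which cannot identify the faithful design. Therefore test both at matched expression, measure chromatin association by fractionation, and report disagreement as a construct-dependent requirement. Meanwhile, choose individual testing.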